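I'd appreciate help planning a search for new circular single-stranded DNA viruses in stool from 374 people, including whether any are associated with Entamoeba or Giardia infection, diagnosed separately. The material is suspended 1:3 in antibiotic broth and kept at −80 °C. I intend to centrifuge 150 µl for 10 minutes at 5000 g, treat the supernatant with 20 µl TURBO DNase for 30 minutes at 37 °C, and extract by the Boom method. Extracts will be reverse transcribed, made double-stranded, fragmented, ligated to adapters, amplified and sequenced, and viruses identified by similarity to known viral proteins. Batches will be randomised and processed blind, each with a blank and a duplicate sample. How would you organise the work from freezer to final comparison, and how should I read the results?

Let's follow a viral genome out of the freezer. We thaw each sample once and mix it well before taking 150 µl. At 5000 g, cysts, most bacteria and debris pellet, while tiny virions stay up, apart from those stuck to solids or inside cells. DNase removes exposed DNA but spares genomes in intact capsids. Guanidinium then stops the enzyme and opens the capsids, and silica captures the DNA.

Could we lose single-stranded circles at ligation? We would if they stayed single-stranded, but with random primers and a polymerase such as Klenow, second-strand synthesis copies them too. Fragmentation then supplies ligatable ends. Amplification will distort abundance, and protein searches will miss very divergent viruses, so our counts are minimum estimates.

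Could our viruses instead be virus-like stretches of parasite chromosomes? Those would certainly track infection. However, DNA in intact parasites mostly leaves with the pellet, and released DNA faces the DNase. For a few small loci to survive at useful coverage, we would expect far more reads from the remaining megabases of parasite genome and its multicopy ribosomal DNA. That is unlikely and would be visible in our data. Complete circles without chromosomal flanks, against little parasite background, dispose of this explanation.

So we can go ahead as planned. We process the randomised batches, check blanks and duplicates, assemble reads, find Rep and capsid genes, and confirm representative circles by inverse PCR. We set aside sequences attributable to reagents, group related genomes, fix a detection threshold, and map every sample back before unblinding. We then compare each group's prevalence by Entamoeba and Giardia status, reporting odds ratios adjusted for the other parasite and for factors such as age and location. A strong, parasite-specific association makes that parasite a candidate host, although proving this requires evidence of replication within it.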